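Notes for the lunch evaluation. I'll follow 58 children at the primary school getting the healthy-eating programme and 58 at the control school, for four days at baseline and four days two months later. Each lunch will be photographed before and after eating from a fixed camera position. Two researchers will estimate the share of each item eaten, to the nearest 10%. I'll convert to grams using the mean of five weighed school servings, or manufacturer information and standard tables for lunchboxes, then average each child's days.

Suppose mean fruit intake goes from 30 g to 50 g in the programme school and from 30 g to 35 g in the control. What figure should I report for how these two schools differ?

Let's put the two changes side by side. The programme school rises by 20 g and the control by 5 g. Subtracting one from the other removes any shared seasonal change and any constant measurement offset, so we need to ask which errors would survive that subtraction.

We could worry that the two researchers score photographs differently. On a 100 g portion, one scoring step is 10 g, but rounding and random disagreement shrink greatly over four days and 58 children. A consistently generous coder also largely cancels if both researchers cover both schools and both periods. To create the whole gap, we would need about 15 g of extra overestimation per lunch confined to the programme school at follow-up. Ordinary disagreement is very unlikely to do that.

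Next we have the conversion to grams, since school servings are weighed while lunchbox items rely on tables. A shared proportional error doesn't fully cancel, but it only scales the answer: weights that are 10% too high would change our result by about 1.5 g. A shift between school fruit and lunchbox fruit could add a little bias, yet explaining the gap would require 15 of the programme school's final 50 g to be spurious. Nothing here suggests an error that large, provided the reference weights match the portions served in each period.

So we report a difference in change of 15 g of fruit per child per lunch in favour of the programme school, calculated as (50 − 30) − (35 − 30). Because the baselines are equal, this is also the difference at follow-up. We should show both schools' means alongside it and describe it as lunchtime intake over two months. With one school in each arm, it is the observed difference between these two schools, consistent with a programme benefit.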